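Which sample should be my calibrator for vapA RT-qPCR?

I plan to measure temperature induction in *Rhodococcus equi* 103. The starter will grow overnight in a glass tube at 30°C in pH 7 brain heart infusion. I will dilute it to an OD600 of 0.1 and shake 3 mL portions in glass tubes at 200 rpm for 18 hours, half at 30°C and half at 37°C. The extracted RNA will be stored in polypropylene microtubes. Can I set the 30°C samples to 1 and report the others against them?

Best answer: Yes, those samples are the right calibrator.

A 30°C reference goes wrong when the bacteria grow in certain disposable plastic tubes, which turn vapA on despite the low temperature. Strongly inducing polypropylene lifts the transcript about 70-fold, and dividing by that inflated baseline makes the temperature response look like a mere threefold change.

Your starter and your 18-hour cultures will all grow in glass. Under the conditions you describe, vapA stays off at 30°C and VapA protein is undetectable. The only polypropylene in your plan holds extracted RNA, and by then there are no living cells to respond to it.

Do the usual calculation. For each sample, subtract the reference gene's Ct from the vapA Ct to get ΔCt. Subtract the mean ΔCt of the 30°C group to get ΔΔCt. With amplification efficiencies near 100%, relative expression is 2^(−ΔΔCt). Expect the 37°C cultures to come out around 200 times higher.

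Keep the word "glass" in your methods so that others copy it, and run the experiment as planned.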